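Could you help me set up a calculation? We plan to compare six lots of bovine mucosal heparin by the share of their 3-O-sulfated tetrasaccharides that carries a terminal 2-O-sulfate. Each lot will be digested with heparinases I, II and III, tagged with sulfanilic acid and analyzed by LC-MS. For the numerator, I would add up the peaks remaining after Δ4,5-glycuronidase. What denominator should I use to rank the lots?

Fix the numerator first. In this kind of digest, roughly half the tetrasaccharide peaks that outlast glycuronidase have no terminal 2-O-sulfate, so your sum would be inflated and could misorder the lots.

Give an aliquot of each tagged digest 20 milliunits of Δ4,5 2-O-sulfatase at pH 7.0 for 24 hours at room temperature. Identify the 3-O-sulfated tetrasaccharides that shrink while products 80 Da lighter grow. Sum only those species, using their amounts in the untreated run. Divide by all 3-O-sulfated tetrasaccharides in that run, and rank the lots on this ratio.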